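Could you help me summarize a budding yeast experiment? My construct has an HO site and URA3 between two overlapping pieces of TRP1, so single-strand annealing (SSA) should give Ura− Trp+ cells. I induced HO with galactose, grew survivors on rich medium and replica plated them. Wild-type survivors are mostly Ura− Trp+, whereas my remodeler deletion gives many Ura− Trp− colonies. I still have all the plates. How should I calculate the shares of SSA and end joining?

Sequence the reporter junction in at least 10–20 Ura− Trp− colonies per strain before assigning them a pathway. Pick from the rich plates, including parental and Trp+ controls. A colony can rebuild TRP1 yet fail on the replica, so growth alone could suggest a false shift to end joining. Evidence from other reporters is thin, so check yours. Multiply the double-negative count by the fraction carrying the SSA sequence, and add this to the Ura− Trp+ count. Claim end joining only from its junction, and test for late SSA by time-course junction qPCR.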